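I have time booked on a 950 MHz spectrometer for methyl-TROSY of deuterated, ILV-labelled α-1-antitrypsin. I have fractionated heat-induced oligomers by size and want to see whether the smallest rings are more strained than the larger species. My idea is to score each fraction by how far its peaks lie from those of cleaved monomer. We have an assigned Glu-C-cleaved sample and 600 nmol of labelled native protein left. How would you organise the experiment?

I would spend the remaining protein on a chymotrypsin-cleaved monomer, because your scores depend on what you define as zero strain. Your present sample was opened at P5–P4, so its new strand in sheet A lacks four residues. Methyls near the bottom of that sheet are consequently offset by up to some 0.3 ppm, and every fraction would appear strained there. Higher field and deuteration will only measure that offset more precisely. Chymotrypsin opens the P1–P1′ bond and supplies the whole strand.

Begin with a trial on about 30 nmol to check your enzyme's activity. Recovery will be poor because much of the antitrypsin stays covalently bound to the protease, but you need only enough for a two-dimensional spectrum.

For the preparation, mix 570 nmol of antitrypsin with about 380 nmol of bovine chymotrypsin. After a night at 37 °C, add an inhibitor mixture that blocks serine proteases. Resolve the products by anion exchange, using 20 mM Tris at pH 8.0 and a 0–1 M NaCl gradient. Choose cleaved fractions that are clear of complex and intact protein on an SDS gel, and confirm the bond by mass spectrometry.

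At the spectrometer, run all the fractions and both monomers in a common buffer at 328 K. Your Glu-C assignments remain useful as the starting point. Copy them first to peaks no more than 0.05 ppm away in ¹H, then resolve the larger movements where the structure justifies them.

Score each methyl as Δδ = √[ΔδH² + (ΔδC/4)²] relative to the chymotrypsin product, and display the scores on the structure. Repeating this against the Glu-C product will show which apparent strain comes solely from the shortened strand.

Be prepared for scores close to zero, since small heat-induced rings closely resemble the fully inserted monomer. Remaining shifts that vary with oligomer size deserve attention, though they are only indirect evidence about the linkage.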